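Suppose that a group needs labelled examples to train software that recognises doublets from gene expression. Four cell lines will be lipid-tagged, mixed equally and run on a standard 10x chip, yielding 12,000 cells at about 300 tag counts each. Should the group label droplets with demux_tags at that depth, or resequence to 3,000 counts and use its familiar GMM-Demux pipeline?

The class of interest is a small minority, identified by the presence of something unexpected. Such a class is easily polluted, because a tiny share of a large majority may rival it in size. Viral sequences from artificial bloodmeals illustrate the problem: rare base changes, probably caused by oxidation, get counted alongside real variants and inflate diversity.

Here loading predicts 9.6% doublets, of which three-quarters combine different tags. That is 7.2%, or about 860 droplets, against nearly 11,000 singlets. Miscalling just 4% of those singlets would make a third of the training doublets false, teaching the software to reject normal cells. Whether depth reduces such errors is a matter of experience with each caller. On the limited evidence available, GMM-Demux and HTODemux can make more of them as counts go from hundreds to thousands.

The group should therefore use demux_tags, or deMULTIplex2, at the initial depth. It already exceeds the roughly 100 counts that most callers need, although a noisy library might justify more. Before ordering any, they should compare the called fraction with 7.2% and confirm that called doublets contain two genotypes. They should also count unassigned cells and investigate a fraction well below expectation, which would suggest that real doublets are entering the singlet training set.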